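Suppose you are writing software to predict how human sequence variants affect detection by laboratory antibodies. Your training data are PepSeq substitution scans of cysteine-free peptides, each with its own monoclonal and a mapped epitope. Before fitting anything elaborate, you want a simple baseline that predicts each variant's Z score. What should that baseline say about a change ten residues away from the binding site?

Many of you will say that nothing happens, and the chemists may expect cysteine to help by making dimers. Instead, have your baseline predict a loss for cysteine. Multiply parent Z by the median cysteine-to-parent ratio from the flanks in your training data. Check each antibody separately, because the evidence is still slim.

Give other flanking changes no preferred direction, but use their observed spread to set generous error bars. Otherwise, your software may mistake ordinary assay behaviour for distant contacts. And please do not assume that this penalty carries over to folded proteins.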